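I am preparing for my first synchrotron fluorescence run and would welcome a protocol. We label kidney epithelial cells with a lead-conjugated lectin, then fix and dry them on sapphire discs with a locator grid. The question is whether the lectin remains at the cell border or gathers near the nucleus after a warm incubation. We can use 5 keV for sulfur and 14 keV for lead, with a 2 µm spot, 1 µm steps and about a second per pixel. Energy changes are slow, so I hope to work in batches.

Most people would start with sulfur, to see where each cell is, and add lead afterwards. That is risky because cells can shrink under a 5 keV beam despite fixation and drying. Border lectin would then fall inside the outline you had recorded, imitating the uptake you are looking for. Your grid tracks movement of the disc and cannot undo a change in the cell's shape.

The order in steps 3 and 4 matters most.

1. Take a micrograph of every chosen cell before exposure. Set focus and dwell on cells you can sacrifice, particularly at 5 keV.
2. Use the lowest energy that gives a good label peak. Your 14 keV is suitable for lead.
3. **Complete the lead maps for the entire batch first**, keeping full spectra. If these also show the borders clearly, omit the second energy.
4. **Collect the 5 keV outlines at the very end.** Cut the dwell to the minimum that gives a clear border, since shrinkage can happen within this scan too.
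5. Take new micrographs and compare lengths and widths. Inspect the maps for distortion along the slow scan axis.
6. Fit the spectra and register on the grid. Compare each outline with a native signal, such as zinc, at 14 keV. Where the mismatch exceeds roughly your 2 µm spot, lower the dose for the remaining cells, or draw the border from the first scan or original micrograph.
7. Correct for Pb Mα at 2.35 keV, which overlaps S Kα at 2.31 keV. Measure a sulfur-free lead standard at both energies to get k, the ratio of Mα to Lα, and subtract k × Pb Lα from the apparent sulfur. Do this only where the maps align, and otherwise use phosphorus.

The evidence for shrinkage is qualitative, and not every lab sees it. Let steps 5 and 6 tell you whether your preparation is affected.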